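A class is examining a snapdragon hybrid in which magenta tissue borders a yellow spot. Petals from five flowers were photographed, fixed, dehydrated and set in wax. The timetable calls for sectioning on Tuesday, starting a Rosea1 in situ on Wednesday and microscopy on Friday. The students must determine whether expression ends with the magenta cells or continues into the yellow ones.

**1. What is missing from the timetable?**

The sections need photographing before Wednesday's dewaxing. Although both pigments are soluble, they can come through fixation and embedding, only to wash out during the in situ procedure. Waiting until Friday leaves students guessing where a shrunken slice lay on a curved petal.

**2. How should the comparison be made?**

Students should image each dried, unstained section through its wax in brightfield, holding exposure and white balance steady and recording its orientation. They must confirm that both colours show before continuing. On Friday they should find the same fields, superimpose the pairs using veins, trace the colour and expression borders separately, and count the epidermal cells between them for each flower.

**3. How far can an offset be trusted?**

It must exceed the misalignment at landmarks left out of the overlay, and the sense control should be clear. Pigment also outlasts RNA, so a gap may reflect timing. Colour survival has been described only qualitatively, which makes fresh tissue a necessary check on very small offsets. If the colour is missing or blurred, students should use the original petal photographs.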